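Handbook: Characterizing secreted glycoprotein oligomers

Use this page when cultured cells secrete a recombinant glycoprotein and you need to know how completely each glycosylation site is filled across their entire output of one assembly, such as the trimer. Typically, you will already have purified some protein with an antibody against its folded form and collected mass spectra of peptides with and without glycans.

1. Base the estimate on tag capture followed by size exclusion. Antibodies sensitive to folding or glycans can enrich well-glycosylated molecules, adding roughly 20 percentage points or more at some sites. Choosing sites remote from the epitope gives no protection, and repeats reproduce the error.
2. Make two or more independent batches of tagged protein. Purify half of each by antibody and half by tag, so that only purification differs.
3. Size-fractionate the tag eluate, since tags collect other assemblies too. Verify the desired oligomer on a native gel, bearing in mind that misfolded protein can have the right size.
4. Process the halves alike. For every site, divide glycosylated peptide signal by total signal, with and without glycan.
5. Weigh the gap between routes against batch scatter one site at a time, because averaging conceals isolated shifts. Evidence across proteins is limited, so no standard offset can replace this check.
6. Quote the tag result for the secreted oligomer and name the route. Antibody results apply to the captured fraction, and are appropriate when that fraction is your product.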